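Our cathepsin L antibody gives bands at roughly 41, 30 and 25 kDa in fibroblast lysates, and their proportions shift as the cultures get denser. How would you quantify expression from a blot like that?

I would measure the three bands separately, then report their sum as total cellular cathepsin L and each as a fraction of that sum. The sizes fit procathepsin L (41 kDa), the single-chain form (30 kDa) and the heavy chain of the two-chain form (25 kDa), so following just one would confuse processing with expression.

Use an unsaturated image, subtract local background and normalize the sum to a total protein stain, since actin and tubulin can shift with density. A twofold dilution series will show whether all three bands are in the linear range. Treat the total as approximate, because the antibody may not recognize each form equally. If it hasn't been validated, check that a knockdown reduces all three.

A steady total with shifting fractions suggests altered processing or trafficking. Fibroblasts also secrete the proenzyme, so if the total changes, blot serum-free conditioned medium, loaded by cell number, before attributing that to synthesis. Add qPCR if you mean transcription, or an activity-based probe if you care about active enzyme.

Unless density is your question, seed and harvest at matched confluence and the same time after feeding, across three independent cultures. Lyse cold with E-64 or leupeptin present, since processing in the tube can also shift the proportions.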